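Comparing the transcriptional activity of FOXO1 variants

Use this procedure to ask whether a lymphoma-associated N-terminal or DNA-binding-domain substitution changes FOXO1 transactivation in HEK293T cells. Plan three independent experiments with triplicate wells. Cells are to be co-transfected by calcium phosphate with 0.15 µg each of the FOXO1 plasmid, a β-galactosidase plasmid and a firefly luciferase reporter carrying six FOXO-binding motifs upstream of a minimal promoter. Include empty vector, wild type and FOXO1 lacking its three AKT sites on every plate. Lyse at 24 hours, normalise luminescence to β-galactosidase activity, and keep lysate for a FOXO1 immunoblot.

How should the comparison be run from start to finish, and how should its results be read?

Compare each variant's luciferase/β-galactosidase ratio with wild type on the same plate. A reproducible difference, read alongside the immunoblot, indicates altered FOXO1 transactivation in these cells.

Seed cells the day before so that they are roughly 50–70% confluent at transfection. Use sequence-verified constructs in the same backbone, and prepare a common mix of the two reporter plasmids before adding each FOXO1 plasmid or empty vector. Keep total DNA, precipitation time and serum conditions constant. At 24 hours, rinse gently, lyse in a buffer compatible with both enzymes, and measure both within their linear ranges. Blot the remaining lysate with a loading control and an antibody whose epitope lies away from the substitutions.

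Subtract untransfected-lysate background, calculate each well's ratio, and average the triplicates. Analyse the log-transformed means with experiment as a blocking factor, correcting for multiple comparisons with wild type. The sample size is three. Report fold changes with confidence intervals.

Read the controls first. Wild type should exceed empty vector, and the AKT-site mutant should normally exceed wild type, because AKT phosphorylation promotes 14-3-3 binding and nuclear exclusion. That order shows that the assay can detect both losses and gains.

An N-terminal variant that moves towards the AKT-site mutant is consistent with escape from inhibition around Thr24. A DNA-binding-domain variant that falls towards empty vector despite normal expression has impaired transactivation, plausibly through weaker DNA binding. If activity and protein level change together, abundance may explain the difference. A value near wild type means that no change was detected on this reporter, within the confidence interval.

These comparisons work because co-transfected β-galactosidase corrects for delivery and lysate recovery, empty vector accounts for endogenous FOXO activity, and the blot distinguishes altered activity from altered amount.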